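A large circular plasmid stays in the well of a pulsed-field gel until a nuclease opens it. It may then land on a linear plasmid of similar size, so that two plasmids appear as one band. Repeating the gel repeats the miscount, whereas specific probes expose it. Replication cannot separate things that a measurement treats as identical.

**Worked case.**

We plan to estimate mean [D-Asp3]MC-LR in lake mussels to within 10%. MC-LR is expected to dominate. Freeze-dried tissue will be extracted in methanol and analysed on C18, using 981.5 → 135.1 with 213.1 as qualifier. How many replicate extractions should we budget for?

Like the band, this peak could contain several species, and their sum would be reproducibly too high. The possible second plasmid is an isomer lacking an Adda backbone methyl. Such isomers can accompany MC-LR, coelute with the analyte and pass its ion-ratio check. Their level in mussels is uncertain, but extra replicates could merely tighten the interval around a wrong mean.

Run a pilot first, using fragments that locate the missing methyl as your specific probes. Quantify on 981.5 → 539.3, qualify on 375.2, and confirm separation from [Dha7]MC-LR, which shares 539.3. Look for hidden isomers at 553.3, 361.2 and 585.3. Then calculate the replicate number from the scatter on 539.3, since this weaker ion may be less precise.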